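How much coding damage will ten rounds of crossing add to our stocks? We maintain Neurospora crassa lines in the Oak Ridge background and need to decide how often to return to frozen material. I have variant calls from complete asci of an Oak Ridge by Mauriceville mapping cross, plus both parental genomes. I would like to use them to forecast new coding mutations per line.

The natural first move is to average mutations across spores, multiply by the genome's coding fraction, and multiply by ten. Both the average and the coding fraction mislead here.

Mauriceville (FGSC2225) largely lacks repeat-induced point mutation (RIP), and its mate does not supply the missing activity. Expect only a few mutations per cycle from that genome and a hundred or more from a proficient one. Their average does not describe your Oak Ridge stocks.

Use neighbouring polymorphisms to sort the 2:2 mutations by parent, counting each once per ascus. Verify that the Oak Ridge set shows dense C-to-T or G-to-A clusters in repeats, and forecast from that set alone. The evidence on Mauriceville is narrow, so inspect its set too.

Next, count Oak Ridge coding mutations directly. RIP concentrates in gene-poor repeats, so scaling by coding fraction overshoots about tenfold. Divide the direct count by the fraction of simulated coding mutations you recover and by the number of asci, then multiply by ten for a rough forecast per line.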